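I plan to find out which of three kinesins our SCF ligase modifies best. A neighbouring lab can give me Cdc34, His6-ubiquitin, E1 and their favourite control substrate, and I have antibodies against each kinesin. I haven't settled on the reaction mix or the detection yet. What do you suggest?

One of those gifts carries a tag, and you would be introducing it to new partners. A few added residues can spoil a fit with one partner while another never notices them. In peptide engineering, a FLAG-tagged peptide accepted by one ring-forming enzyme can go uncyclised by a second, possibly because of the tag's charge, so that a sound enzyme seems dead.

In your tubes the tagged reactant would be ubiquitin, and a perfectly good kinesin could seem the worst of the three.

With an SCF ligase, His6 on ubiquitin can severely depress modification of one substrate without affecting another, so your neighbours' control can't vouch for your kinesins. Accept the enzymes, but get untagged ubiquitin. Use it at 75 µM with 0.2 µM kinesin and 50 nM neddylated ligase at 30°C. Blot a time course with your kinesin antibodies, and rank by how quickly the unmodified bands initially fall, relative to reactions without ligase. If you pilot with the His6 stock, repeat anything weak with untagged ubiquitin before believing it.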